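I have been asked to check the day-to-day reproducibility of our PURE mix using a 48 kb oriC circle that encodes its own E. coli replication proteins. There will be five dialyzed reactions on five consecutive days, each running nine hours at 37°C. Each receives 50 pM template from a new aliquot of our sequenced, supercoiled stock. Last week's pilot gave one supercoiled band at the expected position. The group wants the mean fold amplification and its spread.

Five reactions with a large self-replicating circle make me wonder whether I need to guard against smaller circles. Those become a problem when one reaction seeds the next. They probably form by breakage and religation, then borrow the shared proteins and gain ground at every transfer. For a short series like that, I would try 8% dextran 200,000 on both sides of the membrane before considering droplets.

Here, though, every day starts from the sequenced stock. Whatever forms on Monday never reaches Tuesday's reaction, so nothing can accumulate across the week. These are five independent first rounds, and adding dextran would only change the mix I am supposed to be assessing.

I will use our ordinary recipe. After each incubation, I will let the replication intermediates finish, run a 0.5% agarose gel, and quantify the full-length supercoiled band against a dilution series. Correcting for sample dilution and dividing by the 50 pM input gives that day's fold amplification. I will report all five values with their mean and standard deviation.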